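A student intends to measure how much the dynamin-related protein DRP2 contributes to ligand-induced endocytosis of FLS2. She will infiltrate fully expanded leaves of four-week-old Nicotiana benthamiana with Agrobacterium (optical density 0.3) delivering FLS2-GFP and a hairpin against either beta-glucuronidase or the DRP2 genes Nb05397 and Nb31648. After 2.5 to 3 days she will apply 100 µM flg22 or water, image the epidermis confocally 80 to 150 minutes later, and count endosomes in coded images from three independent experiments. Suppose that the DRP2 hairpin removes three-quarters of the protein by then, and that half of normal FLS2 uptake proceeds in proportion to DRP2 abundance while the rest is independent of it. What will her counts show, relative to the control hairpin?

The starting calculation is that the independent half of uptake remains intact, while the dependent half falls to a quarter of normal. Uptake is therefore 0.5 + 0.5 × 0.25, or 0.625 of control. If the counts were misleading despite satisfactory water and control-hairpin samples, the fault would probably lie in which cells were scored or in how uptake becomes visible spots.

One possibility is that the fluorescent cells escaped silencing, which would draw the result towards the control. A large fraction would have to do so to hide the effect. However, Agrobacterium at this density usually delivers both constructs to most transformed cells in the infiltrated patch, and silencing also spreads locally. Slow loss of existing DRP2 is already accounted for by the stated protein depletion.

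Another possibility is that spot number fails to track uptake. Endosomes fuse and pass their cargo to the vacuole, so counts are a snapshot, and slower uptake might eventually catch up if the surface receptor ran out. Yet 80 to 150 minutes is a reasonable window for seeing FLS2 endosomes, and overexpressed receptor makes exhaustion less likely. Reduced uptake should leave fewer endosomes above the detection threshold. Some departure from strict proportionality is possible, but nothing here suggests enough to erase the difference, provided that imaging times are comparable between hairpins.

Her flg22-induced counts should thus be roughly 60 to 65% of those with the control hairpin, after subtracting the low water background. This reduction of about 37.5% is smaller than DRP2's full 50% contribution because a quarter of the protein remains.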